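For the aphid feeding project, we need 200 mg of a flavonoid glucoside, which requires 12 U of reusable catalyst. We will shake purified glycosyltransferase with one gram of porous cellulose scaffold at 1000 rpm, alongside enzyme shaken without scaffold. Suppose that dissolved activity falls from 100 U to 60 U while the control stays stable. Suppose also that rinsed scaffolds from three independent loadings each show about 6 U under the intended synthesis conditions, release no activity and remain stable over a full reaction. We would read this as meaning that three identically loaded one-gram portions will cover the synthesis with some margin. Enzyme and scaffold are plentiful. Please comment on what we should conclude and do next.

The solution loses 40 U, yet each gram of scaffold shows only about 6 U, so the question is whether that gap threatens the synthesis. Shaking alone does not explain it, since the control is stable. Moving solids could inactivate enzyme in a way that control would miss, or the enzyme could be bound but poorly oriented or starved of substrate inside the pores. The two activities may also reflect different assay conditions. These possibilities prevent any claim that 40 U was immobilised, but the plan does not use that figure. It rests on activity measured directly on the rinsed scaffold.

The 6 U could itself mislead if it came from free enzyme trapped in the pores. That enzyme should escape into the liquid, however, and no activity is released. A favourable assay could overstate working performance, but the measurement was made under the intended synthesis conditions, so diffusion limits under those conditions are already included. A good initial rate could fade as the reaction proceeds, but the scaffolds remain stable over a full reaction. A lucky preparation is unlikely because three independent loadings agree.

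Scaling could matter if three grams were loaded from the enzyme previously used for one, or in a larger vessel with different mixing. Here each one-gram portion is loaded identically, so the activities should add to about 18 U against a requirement of 12 U. The combined catalyst could lose a third of its activity and still suffice. Its lifetime over many cycles is unknown, but this batch does not depend on that.

Tracing the missing activity might improve enzyme economy. With enzyme and scaffold plentiful, though, no explanation of the loss would change the next step.

The proposed reading is sound, and confidence in it is high. Three one-gram portions, loaded and rinsed exactly as tested, should go straight into the synthesis of the 200 mg of glucoside.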